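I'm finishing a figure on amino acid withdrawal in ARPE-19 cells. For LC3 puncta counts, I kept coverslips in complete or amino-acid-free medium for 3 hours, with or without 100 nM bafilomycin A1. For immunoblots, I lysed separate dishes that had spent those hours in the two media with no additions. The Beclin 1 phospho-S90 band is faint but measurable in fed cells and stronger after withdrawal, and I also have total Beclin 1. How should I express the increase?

Divide phospho-S90 by total Beclin 1 in each lane, then divide the starved value by the fed value. Summarize that fold change across independent repeats, using unsaturated exposures.

This comparison can mislead when the blotted cells have received bafilomycin, which raises S90 phosphorylation even in complete medium and so inflates the denominator. In your experiment, the drug went only onto the imaging coverslips. The lysates came from untreated dishes, so the ordinary ratio is correct, and you can attribute the increase to amino acid withdrawal.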